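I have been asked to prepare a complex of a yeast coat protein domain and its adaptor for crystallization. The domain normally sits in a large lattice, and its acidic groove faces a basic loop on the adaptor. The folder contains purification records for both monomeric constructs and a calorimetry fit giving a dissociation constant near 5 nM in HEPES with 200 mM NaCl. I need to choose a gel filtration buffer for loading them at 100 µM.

Charged surfaces and a domain taken from a lattice make me think about screening. When a weak electrostatic contact depends on its neighbors, keeping it together on a column can require as little as 5 mM NaCl. But the calorimetry used these very monomers, and they bound tightly at 200 mM. Even after tenfold dilution, I will be far above the dissociation constant. Removing salt would only invite adsorption and nonspecific binding. I will use our usual HEPES with 150 mM NaCl, add a slight excess of adaptor, and check the peak fractions on a gel.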